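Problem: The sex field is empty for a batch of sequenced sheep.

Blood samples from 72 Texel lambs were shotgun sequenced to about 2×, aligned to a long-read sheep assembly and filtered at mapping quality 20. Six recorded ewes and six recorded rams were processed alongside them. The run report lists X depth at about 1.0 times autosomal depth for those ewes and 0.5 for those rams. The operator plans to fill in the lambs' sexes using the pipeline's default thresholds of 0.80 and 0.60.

Action: Go ahead with the defaults.

Custom thresholds are needed when the reference and processing pull relative X coverage away from theory. That happens in sheep mapped to Oar_v4.0, where a normal ewe reads about 0.74 and fails the usual female test. In this batch, the identically processed ewes and rams already sit at 1.0 and 0.5, so there is no shift to allow for.

Normalise each lamb's mapped read counts by chromosome length and take the ratio of X to each of the 26 autosomes. Average the ratios to obtain Rx, and divide their standard deviation by √26 to obtain SE. Enter female where Rx − 1.96 × SE is greater than 0.80, and male where Rx + 1.96 × SE is less than 0.60.

Mark any remaining lamb as undetermined. If its interval is wide, check whether the library yielded enough reads. If it has a narrow interval away from both sexes, look into a sample mixture or a chromosomal abnormality.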